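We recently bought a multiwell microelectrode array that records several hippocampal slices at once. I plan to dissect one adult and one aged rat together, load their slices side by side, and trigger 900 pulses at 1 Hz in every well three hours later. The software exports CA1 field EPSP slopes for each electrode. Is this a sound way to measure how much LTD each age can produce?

Move the trigger to 5–7 hours after dissection. Simultaneous stimulation equalizes the wait, but slices acquire full 1 Hz LTD over hours, and old ones take longer. At three hours both may show little, and slightly later you could find an age deficit that subsequently fades. Log each rat's dissection time and keep the delays balanced. Since this timing may differ on your array, first stagger the trains across separate wells, from three to beyond seven hours. Plot LTD against delay by age, and run your comparison where neither curve is still rising.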